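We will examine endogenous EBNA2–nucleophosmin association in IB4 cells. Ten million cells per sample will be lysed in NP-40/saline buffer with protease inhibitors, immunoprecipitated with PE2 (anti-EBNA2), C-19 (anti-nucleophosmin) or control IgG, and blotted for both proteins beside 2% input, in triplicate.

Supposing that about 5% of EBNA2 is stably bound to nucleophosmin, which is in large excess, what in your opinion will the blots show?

Let's put numbers on the lanes. C-19 can recover at most 5% of EBNA2, or 2.5 times the input band. If it captures roughly 10 to 40% of the abundant nucleophosmin, we get a quarter of the input signal up to about equal. In reverse, taking a hundredfold excess for illustration, PE2 brings down only about 0.05% of nucleophosmin, somewhat more if it comes as pentamers. That is well below input, but probably detectable from ten million cells.

Now suppose we were misled despite clean IgG lanes. RNA could bridge the proteins, since nucleophosmin binds RNA, and IgG would not reveal that. But we have stipulated a stably bound pool, so bridging in the lysate would only add to a real signal. RNase treatment would matter for a claim of direct contact. We could also lose nucleolar material in the NP-40 pellet, although soluble nucleoplasmic complexes should remain.

So we expect each antibody to give a strong band of its own target and a much weaker band of the partner, with little in the IgG lanes. EBNA2 in the C-19 lane should be around or below the 2% input. Nucleophosmin in the PE2 lane should be far fainter than its input and may need a longer exposure.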